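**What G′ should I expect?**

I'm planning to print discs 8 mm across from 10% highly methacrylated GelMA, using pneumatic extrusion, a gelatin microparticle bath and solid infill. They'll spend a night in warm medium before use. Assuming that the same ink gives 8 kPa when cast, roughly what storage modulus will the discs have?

**Best answer**

You're predicting across a change in how the material is made. Any rule that quietly assumes the old makeup pulls its answer towards the old value. Drug doses do this too: one that blocks respiration in human cells can fall far short in mouse cells, possibly because the binding site differs.

Treating your discs as slightly porous castings would suggest nearly 3 kPa, and you'd design for stiffness you don't have.

Expect nearer 0.4–0.5 kPa, possibly less. Bath prints can be over 16 times softer even with solid infill, probably because gelatin particles get trapped and melt. Dividing by 15–20 is only a rough guide from one lab, so measure three separate print batches against castings at 37 °C, with the bath removed, and use your own ratio.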